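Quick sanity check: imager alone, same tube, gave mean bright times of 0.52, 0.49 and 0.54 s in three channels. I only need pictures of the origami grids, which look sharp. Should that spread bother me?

No, that spread is fine. Your values sit within about 5% of their 0.52 s average, which is ordinary variation between channels and can easily come from event sampling, thresholding or slight temperature differences. It won't affect pictures of grids that already look sharp, so keep your settings and carry on imaging.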